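Direct conversion is meant to turn a patient's cells, or cultured ones, into dopamine neurons. The medium and chemical cocktail used for fibroblasts make few such neurons from glial progenitors, which do far better in another medium without the cocktail, possibly being closer to neurons already. For fibroblasts, though, the additives are standard.

Gait researchers face a related choice when fitting curves of how strides diverge. The curves for force and pressure position rise for different lengths of time, so a window suited to one distorts another. In neither field can one setting be assumed to serve everything.

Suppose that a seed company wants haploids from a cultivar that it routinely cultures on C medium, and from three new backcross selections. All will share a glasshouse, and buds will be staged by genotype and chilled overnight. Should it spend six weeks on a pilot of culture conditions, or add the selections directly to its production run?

The cultivar resembles the fibroblasts, with an established recipe, while the selections may resemble the glia. Added directly, they could consume hundreds of anthers and be written off as barren. And whereas a curve can be refitted, spent anthers cannot be recovered, so the pilot is better.

Correctly staged eggplant anthers can form either callus or embryos depending on the induction medium. Some genotypes limited to callus on C medium's 2,4-D and kinetin give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. As this is unexplained and known from one family, test each selection on both, in three replicates of 15 anthers. Keep the cultivar on C, and assign each selection by its embryo count, disregarding callus.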